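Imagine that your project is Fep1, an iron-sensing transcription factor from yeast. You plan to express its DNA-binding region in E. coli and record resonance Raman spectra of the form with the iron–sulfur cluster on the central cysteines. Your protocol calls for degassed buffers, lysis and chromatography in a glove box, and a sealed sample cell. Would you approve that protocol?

Now, there are proteins for which I would question the glove box. His-tagged mouse ISCA1 can precipitate in there, although it purifies on the bench with a nearly full [2Fe–2S] cluster that it can pass to acceptors. Not every lab finds the same loading and transfer, so with ISCA1 you would check both. With an unfamiliar protein, you would try the two atmospheres and compare spectra before anything else.

But look at what we are making today. It is Fep1, and we want the cluster on its central cysteines. Air moves some of that cluster onto different cysteines. The protein remains loaded, so an iron assay could look perfectly reassuring while your Raman spectrum reported on a mixture of sites. Even a larger yield on the bench would be no reason to switch, because part of it would be the wrong form.

Here the conventional precaution protects exactly the thing you want to measure. Approve the protocol, purify anaerobically, and keep that cell sealed.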